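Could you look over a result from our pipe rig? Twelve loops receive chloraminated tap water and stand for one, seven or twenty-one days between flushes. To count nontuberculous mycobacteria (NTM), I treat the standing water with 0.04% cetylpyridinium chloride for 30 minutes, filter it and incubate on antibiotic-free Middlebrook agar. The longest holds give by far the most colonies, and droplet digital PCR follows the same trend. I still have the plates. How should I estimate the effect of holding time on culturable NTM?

Identify the colonies before fitting a trend. Cetylpyridinium chloride only reduces competing bacteria, and long holds can breed enough for survivors to dominate. Your fullest plates could be less than a tenth NTM. Digital PCR cannot settle this, because stagnation can raise mycobacteria and competitors together.

1. Randomly pick at least 10% of each sample's colonies, and more if NTM prove scarce.
2. Run MALDI-TOF with bead-beating extraction, a mycobacterial library and a mycobacterial positive control. Tally NTM, others, unknowns and failed subcultures separately, then stain unknowns for acid-fastness or sequence them.
3. Multiply each sample's presumptive CFU/L by its own ratio of NTM to isolates analyzed.
4. Fit holding time against these adjusted values, reporting raw counts and isolate numbers too.

Next cycle, measure heterotrophic plate counts and residual before and after flushing. Thousands of heterotrophs per mL are a warning, though no cutoff is validated. For those loops, plate several volumes and add antibiotic-containing medium, checking its recovery. If adjusted counts collapse while PCR stays high, report both and mark the culture compromised, since competitors can hide NTM.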